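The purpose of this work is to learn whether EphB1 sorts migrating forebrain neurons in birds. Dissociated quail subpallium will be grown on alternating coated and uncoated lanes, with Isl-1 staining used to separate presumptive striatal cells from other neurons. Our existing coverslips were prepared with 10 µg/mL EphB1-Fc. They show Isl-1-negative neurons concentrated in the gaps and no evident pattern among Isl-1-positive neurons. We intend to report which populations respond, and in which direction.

The classification of Isl-1-positive neurons will rest on a fivefold stronger coating. An amount sufficient to drive their neighbors away may be too small to stop them, and relying on it could produce a false claim that these avian cells ignore EphB1.

Every preparation will be split between 50 µg/mL EphB1-Fc clustered with 80 µg/mL fluorescent anti-human IgG and 10 µg/mL clustered with 30 µg/mL. Fc controls will match each condition in molarity and antibody. After coating for 30 minutes at 37°C, we will overlay laminin and poly-L-lysine, seed about 750 cells/mm², and fix two days later.

The outcome is soma density on the lanes divided by the sum of the densities on and off them, with 0.5 indicating no preference. Populations will never be pooled, as opposite responses could cancel. Accumulation confined to the stronger EphB1 coating will count as a response, although calling it arrest will require time-lapse confirmation.

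These amounts have limited support and may not transfer to quail. If the cells remain evenly spread, an on-lane change in Src phosphorylation at tyrosine 418 will prompt further titration.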